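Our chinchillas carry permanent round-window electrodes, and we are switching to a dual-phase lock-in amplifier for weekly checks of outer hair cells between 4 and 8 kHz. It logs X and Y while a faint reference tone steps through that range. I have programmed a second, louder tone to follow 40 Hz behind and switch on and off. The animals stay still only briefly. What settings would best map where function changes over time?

Your X and Y values sum hair cell currents as vectors. A closely tracking tone suppresses currents that mostly cancel before reaching any amplifier, leaving a change around 18 dB below the total at 4 kHz.

Instead, step the louder tone through 4–8 kHz and set the reference tone to that frequency divided by 2.1. The affected currents then reinforce each other, giving a change only about 8 dB down. Calculate √[(Xoff − Xon)² + (Yoff − Yon)²] and plot it against the louder tone's frequency, which determines the place tested.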